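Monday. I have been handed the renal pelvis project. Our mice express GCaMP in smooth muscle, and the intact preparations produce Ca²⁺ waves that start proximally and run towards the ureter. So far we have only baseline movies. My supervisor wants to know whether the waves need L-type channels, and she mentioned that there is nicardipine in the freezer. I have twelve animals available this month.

Nicardipine alone won't settle this. At 1 µM it can spare waves that isradipine would erase, so my verdict would depend on the bottle. Survival might reflect Cav1.3, which is less dihydropyridine-sensitive than Cav1.2, while disappearance under isradipine might involve T-type block.

I'll therefore run a pilot with three mice each for nicardipine, isradipine, the T-type blocker TTA-A2 and time-matched vehicle. Doses will rise tenfold from 1 nM to 10 µM, with ten minutes of equilibration and five of recording per step.

I need proximal and distal frequency and amplitude, plus wall movement in case contractions outlast visible fluorescence. From space-time maps, I'll express every wave's distance as a percentage of that recording's longest, then average by mouse.

If both dihydropyridines suppress waves below 1 µM, I can argue for L-type dependence. If only isradipine does, I'll write "isradipine-sensitive" and offer Cav1.3 block, T-type block or both as untested explanations. A TTA-A2 effect would support T-type involvement without identifying isradipine's target. Surviving waves won't justify writing "L-type independent".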